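A squirt of buffer can excite a sensory neuron pretreated with oxaliplatin. If buffer responses set the cutoff for counting drug responses, the cutoff climbs and true responders are missed. Any threshold drawn from affected controls risks classifying the effect as background.

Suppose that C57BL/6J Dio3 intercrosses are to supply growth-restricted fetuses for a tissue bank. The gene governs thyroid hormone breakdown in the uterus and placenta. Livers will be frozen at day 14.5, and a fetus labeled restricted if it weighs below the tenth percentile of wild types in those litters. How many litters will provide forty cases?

The yield depends on a cutoff taken from inside the experiment, which will drift with anything that affects the reference animals. Wild-type littermates here stand where the buffer responses stood. At this age they are light along with the rest of the litter, probably because hormone exposure is altered. The cutoff therefore falls, too many litters are ordered, and restricted fetuses are banked as normal. Unlike a neuron, a fetus cannot simply be assigned to an untreated well: it needs different parents.

Because intercross wild types share the phenotype, set the percentile using concurrent wild-type × wild-type matings from the same colony, matched for age and parity. In a pilot, compare weights between crosses and within litters, allowing for sex and litter size and keeping the wild-type groups apart. Count cases of every genotype against the new cutoff, divide forty by the mean yield per intercross litter, and add a margin for variation between dams.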